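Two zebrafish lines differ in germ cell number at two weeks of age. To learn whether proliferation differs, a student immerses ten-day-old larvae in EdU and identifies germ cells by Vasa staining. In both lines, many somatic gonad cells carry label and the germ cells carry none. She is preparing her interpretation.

**Does the labeled soma prove that the germ cells are resting?**

No. Immersion can label most soma while missing multiplying germ cells.

**What should she measure instead?**

She should detect phospho-histone H3 with tyramide, score nucleus-wide staining, and calculate 100 × positive germ cells / all germ cells in stage-matched gonads. Approximately half may be positive in wild types at this age.

**Since laboratories disagree, how can she check her own assay?**

She should count germ cells at two-day intervals over days 8–14. An unlabeled but growing population reveals assay failure.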